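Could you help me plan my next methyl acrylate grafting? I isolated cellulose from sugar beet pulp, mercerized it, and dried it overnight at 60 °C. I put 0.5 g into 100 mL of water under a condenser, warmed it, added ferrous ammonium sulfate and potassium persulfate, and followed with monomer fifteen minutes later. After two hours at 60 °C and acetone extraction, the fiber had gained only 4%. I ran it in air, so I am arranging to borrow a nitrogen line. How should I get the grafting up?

Your fiber went from oven-dry to reacting within minutes. Drying probably closes the pores of mercerized cellulose and hides its grafting sites. A day in water can make the difference between almost no grafting and nearly doubling the fiber's mass. Nitrogen cannot reopen pores, and with this initiator under a condenser you should expect little from it.

Prepare replicate soaked and unsoaked portions, keeping everything else identical.

1. Stir each 0.5 g portion for soaking slowly in 100 mL of water for 24 hours at room temperature. Wet the controls just before use.
2. Leave the fiber in that water, fit the condenser, and work in air in a fume hood.
3. Warm to 40 °C, add equimolar iron salt and persulfate, and stir for 10–15 minutes. A few millimolar of each is a starting guess that you will need to tune.
4. Slowly add distilled methyl acrylate to 0.24 mol/L, and hold at 55–65 °C for two hours.
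5. Wash with water, Soxhlet-extract with acetone for 72 hours, and dry. Confirm that a second extraction removes no more mass.
6. Calculate percent grafting as 100 × (extracted dry mass − starting dry mass) / starting dry mass.
7. Check that the infrared ester band near 1735 cm⁻¹ has grown relative to your mercerized fiber, because hemicellulose also absorbs there.

The evidence for this recipe is narrow, and beet cellulose may need a different soak, so extend it until grafting levels off.

If the soaked portions also graft poorly, check the temperature inside the flask, the persulfate dose, and the reaction time. A shortfall in any of these can remove most of the yield. Keep the liquid-to-fiber ratio fixed, and do not cut the iron on the assumption that it is scavenging radicals, since less iron can lower grafting. Borrow the nitrogen line only after those checks.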